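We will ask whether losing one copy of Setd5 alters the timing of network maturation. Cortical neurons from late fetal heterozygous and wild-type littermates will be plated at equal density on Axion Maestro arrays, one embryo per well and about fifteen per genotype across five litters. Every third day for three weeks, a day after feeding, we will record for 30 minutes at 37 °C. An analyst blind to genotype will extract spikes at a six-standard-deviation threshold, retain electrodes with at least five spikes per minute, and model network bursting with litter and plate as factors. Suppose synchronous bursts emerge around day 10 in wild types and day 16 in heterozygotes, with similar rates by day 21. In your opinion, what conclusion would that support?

Your readout depends on threshold crossings being real spikes, so I would first ask whether noise could create the pattern. Electrical pickup, condensation or disturbance on docking can produce simultaneous events that resemble network bursts. To explain your result, though, these would have to favour wild-type wells for about six days, across litters and plates. Random noise rarely crosses six standard deviations, and shared interference should affect both genotypes on a plate. A look at raw waveforms is sensible, but this explanation is unlikely.

The culture surface also does more than hold the cells. Its coating affects clumping and electrode contact, so poorly attached heterozygous neurons could leave fewer electrodes above five spikes per minute, making synchrony harder to detect. That would require a substantial early deficit in coverage that then disappeared. Convergence by day 21 argues against lasting cell loss, although burst rates can plateau. Active electrode counts and well images will show any gap that large, bearing in mind that fewer active electrodes can itself reflect immaturity.

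Feeding and recording have side effects too. Fresh medium perturbs firing, while evaporation and CO2 loss shift osmolality and pH. Waiting a day after feeding avoids the acute disturbance, and with the usual gas control and both genotypes on each plate, the remaining effects should be small and shared. They are poor candidates for a shift spanning two recording intervals.

I would conclude that losing one copy of Setd5 delays the onset of synchronous network bursting in cultured cortical neurons by roughly six days, with the rate catching up by three weeks. Sampling every third day leaves a few days' uncertainty in that delay. Similar final rates do not establish normal connectivity or burst structure, and the result does not distinguish slower synapse formation from altered excitability or inhibition, or show that the same timing holds in vivo.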